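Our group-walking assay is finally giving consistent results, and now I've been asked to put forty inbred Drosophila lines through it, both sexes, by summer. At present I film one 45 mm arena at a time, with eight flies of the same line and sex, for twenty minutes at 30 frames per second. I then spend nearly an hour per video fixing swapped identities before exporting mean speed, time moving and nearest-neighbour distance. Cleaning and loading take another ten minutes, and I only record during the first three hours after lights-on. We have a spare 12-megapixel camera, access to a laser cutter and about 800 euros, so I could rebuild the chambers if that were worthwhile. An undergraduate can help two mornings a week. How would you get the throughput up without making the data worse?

I'd stop correcting identities, then film several arenas at once. None of your three measures needs to know which fly is which, provided you keep one line and sex per arena and analyse arena averages. Nearest-neighbour distance uses only positions within a frame, and swaps affect speed and time moving only briefly. Automatically drop speed estimates around merges and impossible jumps, and record the fraction lost, since sociable lines will lose more. Check this first on about ten videos you've already corrected, including fast and clustered groups. If the errors are small against the variation between replicates, you've saved the hour. Otherwise, try TRex or idtracker.ai.

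Next, cut a plate of twelve arenas in a four by three grid, keeping your present diameter and materials. Give both sexes 3 mm of internal height, or your present depth if that's greater. Don't go shallower to reduce swaps, since a 2 mm ceiling alters walking more in females, probably because they're bigger, and can pass for a sex difference. If any lines are unusually large, pilot them at two heights.

Check what the camera delivers at 30 frames per second, as video resolution is often well below 12 megapixels. At 4K you'd get roughly 30 pixels along each fly, which is plenty, while at 1080p I'd use six arenas. Spend the money on a diffuse infrared backlight (if the camera sees infrared, and keeping even visible light for the flies), a rigid mount, storage and two spare plates, so one can be loaded while another records. Use opaque dividers, and compare two or three lines in the old and new rigs before committing, including the corner positions. Score the edge and centre separately, as whole-arena averages can hide differences.

Six arenas per line and sex makes 480 groups, or forty full plates. At four plates a morning, that's ten recording mornings, or five weeks on your undergraduate's schedule. Allow eight for repeats. If the camera disappoints, two cheaper ones covering six arenas each will do the same job.

Keep the twenty minutes and the morning window. Spread each line across days, positions and rearing vials, include a reference line daily, and treat the arena as the replicate. Fly supply will probably become the bottleneck, so stagger density-controlled cultures weekly and sort flies two days before recording.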